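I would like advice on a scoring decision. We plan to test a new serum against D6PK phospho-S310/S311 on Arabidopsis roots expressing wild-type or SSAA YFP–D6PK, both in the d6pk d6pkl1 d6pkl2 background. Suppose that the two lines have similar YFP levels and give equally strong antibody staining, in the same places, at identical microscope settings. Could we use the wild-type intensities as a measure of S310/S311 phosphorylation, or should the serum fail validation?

It should fail for this use, just as the usual reading of a mutant control says.

There is a case in which a stained mutant is harmless. The characterized phospho-S310/S311 antibody recognizes the aspartate mimic, SSDD, and stains it at root plasma membranes, although wild type stains only internally after brefeldin A. Your mutant, however, has alanines, which neither carry phosphate nor imitate it. The knockout background also removes native D6PK and its relatives as sources of the epitope. Whatever your serum is binding, the signal cannot be read as phosphorylation at these sites.

Proceed with ordinary specificity checks. Stain a sample without primary antibody to test the secondary, and stain the untransformed knockout to see whether the signal needs the transgene. Blot wild-type, phosphatase-treated and SSAA proteins together. If the serum binds regardless of phosphate, deplete it against the unphosphorylated peptide and affinity-purify it on the phosphopeptide, or replace it.

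Leave these intensities out of your phosphorylation analysis, and resume only with a preparation that distinguishes wild type from SSAA.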